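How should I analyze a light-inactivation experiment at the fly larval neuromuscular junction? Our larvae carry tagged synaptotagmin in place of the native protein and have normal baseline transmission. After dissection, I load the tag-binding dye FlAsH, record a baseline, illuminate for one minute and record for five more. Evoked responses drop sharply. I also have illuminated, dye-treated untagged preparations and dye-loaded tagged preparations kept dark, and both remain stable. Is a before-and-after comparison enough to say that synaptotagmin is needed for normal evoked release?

Yes, provided you compare that change with your controls.

Attribution becomes harder when a release component is suppressed for days. With chronic RNAi, functional partners can decline along with the target. Rbp knockdown, for example, can cut unc-13 mRNA by about half and reduce its protein nearly as far as an unc-13 hairpin would. In that setting, partner measurements belong at the center of validation.

Your synapses work normally until illumination, and you finish recording six minutes later. That leaves too little time for altered gene expression to appreciably change their protein supply. You can use the ordinary analysis without a partner transcript panel.

1. Apply the same recording quality criteria to every group, including stable resting potential and input resistance, so that a deteriorating muscle is not mistaken for reduced release.

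2. Average evoked amplitudes over fixed windows before and after illumination. Use matching windows for the preparations kept dark.

3. Divide the later mean by the baseline mean for each junction. If you recorded several junctions in a larva, average their ratios so that the animal is the replicate.

4. Compare those ratios with both control groups, giving effect sizes and confidence intervals. The untagged group tests for general damage from dye and light, while the dark group tests for rundown.

5. Check miniature event amplitudes over the same windows. If they hold steady while evoked responses shrink, that supports a presynaptic effect. Estimate quantal content as mean evoked amplitude divided by mean miniature amplitude, correcting for nonlinear summation if you recorded large voltage responses.

If quantal content falls only in the tagged, illuminated preparations, report that acute inactivation of synaptotagmin impairs evoked release, and state the timing in your methods.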